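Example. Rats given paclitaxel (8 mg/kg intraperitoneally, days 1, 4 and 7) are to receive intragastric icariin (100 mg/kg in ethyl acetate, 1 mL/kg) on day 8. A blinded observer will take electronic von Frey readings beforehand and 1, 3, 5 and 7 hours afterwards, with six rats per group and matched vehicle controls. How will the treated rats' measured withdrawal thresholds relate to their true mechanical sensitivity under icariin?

Electronic von Frey testing records the force at which a rat withdraws its paw, so it tracks sensitivity as long as the animal can respond normally. Ethyl acetate can depress the nervous system at high exposure, which makes its dose worth checking. Here it is about 0.9 g/kg, which esterases rapidly convert to acetate and roughly 0.5 g/kg of ethanol. That is below the usual sedating range for a rat and should be mostly cleared in about two hours. Any effect would be slight and largely confined to the first reading, and one such dose is unlikely to suppress established spinal inflammation. The controls also receive the same solvent on the same schedule, so its contribution is shared between groups.

The measured thresholds should therefore reflect the rats' true mechanical sensitivity, within ordinary measurement scatter. A rise above the matched vehicle group at a given hour can be read as relief of mechanical hypersensitivity by icariin.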